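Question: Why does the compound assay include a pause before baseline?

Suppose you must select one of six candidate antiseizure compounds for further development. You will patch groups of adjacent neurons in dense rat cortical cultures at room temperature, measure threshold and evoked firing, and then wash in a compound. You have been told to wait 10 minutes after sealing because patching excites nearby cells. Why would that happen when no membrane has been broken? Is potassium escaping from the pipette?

Cause: The trigger is mechanical. Outflow from the pressurized pipette and indentation of the cell open mechanosensitive channels. A calcium plateau begins before contact and spreads, mainly through gap junctions, over hundreds of micrometers. It needs neither rupture nor potassium-rich solution, so filling the pipette with bath solution does not prevent it.

Roughly a third of neighbors respond, with wide variation. A minute or two later their threshold is about 2 mV lower, and those that spike repetitively fire faster when stimulated. Whether the calcium itself or the accompanying depolarization raises excitability is unsettled. Waiting brings both measures back to about baseline either way.

Consequence: An early baseline catches some cells in this excited state. They recover during wash-in, and the compound gets credit for the rise in threshold and fall in firing. An inactive compound could look useful, and unequal numbers of responding cells could reorder your candidates. Screening on input resistance will miss the problem, because it shows no clear change.

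Remedy:

1. Approach and indent each neuron, release the pressure, and seal with weak suction.
2. Write down the time of every seal.
3. Exclude cells with membrane injury or premature break-in.
4. Wait 10 minutes from the latest seal before measuring any nearby cell. If you replace a lost cell, restart the timer for the whole group.
5. Record baseline threshold and evoked firing, apply the compound, and repeat the measurements.

You can also lower the approach pressure to shrink the plateau, but keep the full pause. The evidence for that reduction is slim, and its effect on excitability and seal success is unknown.

For all six compounds, begin the baseline 10 minutes after the group's final seal, and choose your candidate by the change from that baseline.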